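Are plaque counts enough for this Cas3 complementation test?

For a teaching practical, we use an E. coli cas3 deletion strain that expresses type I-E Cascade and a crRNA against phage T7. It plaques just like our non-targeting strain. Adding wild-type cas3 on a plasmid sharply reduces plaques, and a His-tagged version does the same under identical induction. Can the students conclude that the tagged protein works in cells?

Yes, they can. That inference fails when Cascade protects on its own, as type I-F1 Cascade can against M13, because an inactive nuclease then goes unnoticed. Your deletion strain already contains targeting Cascade and is fully susceptible, so the restored defence depends on the Cas3 you add. Have the students divide each titre by the titre on the non-targeting strain and compare tagged with untagged Cas3 across replicates. Similar reductions show that the tagged protein supports interference at this expression level.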